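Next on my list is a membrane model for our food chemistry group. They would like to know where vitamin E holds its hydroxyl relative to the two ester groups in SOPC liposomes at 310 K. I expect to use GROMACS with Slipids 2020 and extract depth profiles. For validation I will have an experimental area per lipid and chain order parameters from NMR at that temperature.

Measuring from the esters reminds me of pure POPC at 300 K. There the update gives better headgroup and glycerol order, poorer sn-1 order and esters at equal depth, while the area stays put. The original avoids that defect. My lipid and temperature both differ, so I should look for the problem without assuming it carries over.

Before adding vitamin E, I'll run bare SOPC for about 200 ns under each version. Both runs get 1.4 nm cutoffs, Verlet lists, particle-mesh Ewald and dispersion corrections. Then I'll compare order with the NMR values, hydrogen by hydrogen.

The POPC warning signs are my rough guide: a mean absolute sn-1 error approaching 0.03 when 0.01 is attainable, splitting beyond 0.02 at sn-1 C2 or C3, or level esters. I expect sn-1 to lie deeper on structural grounds only.

If both versions look wrong, I'll go through topology, settings, sampling and analysis. If the update is sound, I'll keep it. If only the original is sound, I'll use that and state its shortcomings.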